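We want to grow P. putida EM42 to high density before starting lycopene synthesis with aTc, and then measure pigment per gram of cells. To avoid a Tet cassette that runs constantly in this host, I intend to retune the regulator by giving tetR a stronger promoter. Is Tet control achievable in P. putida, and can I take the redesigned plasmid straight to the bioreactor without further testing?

Yes, Tet control is achievable in P. putida. How well it works differs among labs and designs, from a leaky twofold induction to several hundredfold.

Your redesign still needs testing. There is a TetR/PtetA cassette that behaves well in E. coli yet hardly shuts off at all in an EM42-derived strain, even at low copy number. The reason has not been identified, and retuning is a sensible attempt rather than a demonstrated cure.

Make a GFP version with the redesigned cassette and the production backbone. Grow three independent transformants of your production strain and three of E. coli for 2 h, with and without 0.5 µM aTc. Include empty-vector cells, subtract their fluorescence per OD for each host, and divide induced by uninduced. A response in E. coli only confirms that the plasmid and aTc function.

If untreated P. putida is bright, try another regulator and test again. Take forward the version that stays near background until aTc makes it bright.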